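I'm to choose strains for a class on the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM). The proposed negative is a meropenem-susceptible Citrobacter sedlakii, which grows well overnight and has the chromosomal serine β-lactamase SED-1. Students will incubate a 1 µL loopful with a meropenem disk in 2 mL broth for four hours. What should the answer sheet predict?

I'd be predicting a crowded tube from a dilute one, since susceptibility testing uses roughly 500 times fewer cells per millilitre. Enough cells can exhaust a substrate with feeble activity, and anything that holds those cells back can resemble an enzyme inhibitor.

Here SED-1 could empty the disk, while EDTA plus meropenem might suppress the bacteria and spare it. My negative would then read as a metallo-β-lactamase producer. This species can do that, although the mechanism is inferred and the frequency unknown.

So I can't promise a negative, and will try the strain first. If both tests are positive, I'll get carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Real metallo-enzymes can escape all three, so before calling the result false I'll also repeat the mCIM with imipenem and imipenem-relebactam disks, beside serine and metallo-enzyme controls. A zone restored by relebactam would support a serine enzyme.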